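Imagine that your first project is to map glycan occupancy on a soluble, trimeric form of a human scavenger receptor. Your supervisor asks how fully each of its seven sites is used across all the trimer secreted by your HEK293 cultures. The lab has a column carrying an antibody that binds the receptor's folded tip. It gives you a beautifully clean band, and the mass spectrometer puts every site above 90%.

Tag the receptor, capture it by that tag, and collect the trimer peak by size exclusion before you measure. Then divide each site's glycosylated peptide signal by its total, glycosylated plus unglycosylated. Why bother? An antibody that depends on shape or glycans chooses which molecules you see, and it can lift occupancy by twenty percentage points or more, even at the far end of the protein. We have little evidence on how widely that figure holds, so run both purifications on at least two independent harvests and compare each site.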